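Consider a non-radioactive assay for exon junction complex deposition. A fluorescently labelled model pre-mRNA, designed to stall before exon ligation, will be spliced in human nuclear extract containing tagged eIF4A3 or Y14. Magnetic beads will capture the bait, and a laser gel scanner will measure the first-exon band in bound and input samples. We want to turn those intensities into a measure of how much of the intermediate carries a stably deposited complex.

Begin with the ways in which a fluorescent molecule reaches the beads. Some sticks regardless of bait, giving a background B. Some carries a complex 20–24 nucleotides upstream of the junction, where MAGOH–Y14 locks ATP-bound eIF4A3 onto RNA, giving a signal D. With eIF4A3 as bait, stalled RNA also arrives independently of that site, presumably through spliceosomal proteins, giving a signal L.

In mild buffer, the eIF4A3 band is therefore B + D + L, while the Y14 band lacks L. Subtracting a tag-only lane removes B alone. A different label or scanner cannot separate D from L, as both are the same RNA species.

The separation must happen on the beads. In 1% Empigen BB, L disappears and the deposited complex persists with either bait. It needs no covalent link to do so, and UV makes little difference. The procedure follows from these facts.

1. Include the bait during splicing, since adding it afterwards on ice is ineffective. Run a tag-only reaction to measure B.

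2. Include a stalled substrate with a 15-nucleotide first exon. It has no site, so D is zero and any excess over background reveals L.

3. Without crosslinking, bind and perform all washes in 1% Empigen. A suitable base is 20 mM HEPES-KOH pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% sodium deoxycholate.

4. Scan the entire pulldown, P, beside 12% of its input, I. The total intermediate available is I ÷ 0.12, so recovery is (P − B) ÷ I × 0.12. This corrects for differing amounts of first-step splicing.

5. Empigen could also trim D. Where yield counts, split the reaction between the two buffers and calculate each recovery from its own input.

Capture is incomplete, so recovery serves as a comparative measure. Once the short exon reads as background in Empigen, report the full exon's Empigen recovery as the measure of stable deposition.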